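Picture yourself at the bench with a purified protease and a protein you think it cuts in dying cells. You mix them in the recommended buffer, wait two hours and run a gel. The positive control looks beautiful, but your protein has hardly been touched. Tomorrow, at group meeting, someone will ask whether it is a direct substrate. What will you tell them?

So far, you can speak for only one pH, and dying cells can turn acidic. Rerun the reaction at 7.4, 7.0 and 6.5, with enzyme-free partners, and measure the pH your cells reach. Remember caspase-8. It barely cuts gasdermin E in ordinary buffer, yet does markedly better at 6.5, at the very site caspase-3 uses, Asp270. In acidified cells it seems to skip caspase-3 altogether. That evidence is slender, and other pairs may differ, so deplete each candidate separately in your own cells before you call anything indirect.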